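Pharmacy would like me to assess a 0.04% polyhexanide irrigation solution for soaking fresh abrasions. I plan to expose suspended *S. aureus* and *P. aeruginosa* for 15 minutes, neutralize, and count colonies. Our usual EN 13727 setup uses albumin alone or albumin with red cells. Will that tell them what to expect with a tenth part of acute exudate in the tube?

I would distrust those loads for a dilute chlorine rinse. With hypochlorite labelled <0.08%, the clean load flatters the product and the dirty load undersells it, so I would use peptone broth plus low albumin.

Here I have polyhexanide at 0.04%, read at 15 minutes. By then, both standard loads and equally diluted exudate give complete killing of both species, so the choice doesn't alter the answer. I'll keep the standard diluent, run the usual clean and dirty tubes, and send pharmacy the 15-minute reductions.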